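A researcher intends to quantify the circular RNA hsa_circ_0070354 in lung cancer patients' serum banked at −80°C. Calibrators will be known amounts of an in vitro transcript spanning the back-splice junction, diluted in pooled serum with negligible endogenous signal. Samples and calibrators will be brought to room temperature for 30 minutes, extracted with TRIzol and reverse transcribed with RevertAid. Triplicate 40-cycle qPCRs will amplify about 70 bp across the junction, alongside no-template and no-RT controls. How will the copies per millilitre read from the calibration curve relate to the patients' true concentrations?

At first sight, the curve should give true concentrations, because calibrators and samples share a matrix, an amplicon and the same handling. Any degradation during the 30 minutes at room temperature might be expected to cancel.

That requires both RNAs to decay at similar rates, and they will not. The calibrator is a naked, linear transcript, which serum RNases largely destroy within seconds to minutes. The endogenous circle has no free ends and, more importantly, is largely sheltered in vesicles or protein complexes. A short amplicon cannot rescue such extensive digestion, and neither negative control reveals it.

Each calibrator will therefore contain far fewer amplifiable copies than its label states and give a late Ct, with the lower standards probably failing altogether. Patient samples will be assigned those inflated labels. The transcript should instead be added after the pooled serum has been mixed with TRIzol. As planned, any usable curve will overestimate the patients' concentrations, potentially by orders of magnitude.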